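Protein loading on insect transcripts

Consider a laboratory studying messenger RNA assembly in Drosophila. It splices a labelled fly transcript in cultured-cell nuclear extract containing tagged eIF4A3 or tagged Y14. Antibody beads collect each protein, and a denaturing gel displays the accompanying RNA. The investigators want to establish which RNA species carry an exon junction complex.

Gentle immunoprecipitation cannot settle this, because eIF4A3 also associates loosely with splicing complexes. Divide each uncrosslinked reaction and include 1% Empigen BB throughout binding and washing for one portion. The detergent removes merely recruited eIF4A3, whereas eIF4A3 locked around RNA by MAGOH–Y14 persists. Even Y14, attached through its partners, therefore retrieves spliced mRNA. Score resistant recovery by both baits as deposition. This behaviour is known from human extracts, so first confirm that fly spliced mRNA stays bound while stalled RNA lacking a deposition site is released.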